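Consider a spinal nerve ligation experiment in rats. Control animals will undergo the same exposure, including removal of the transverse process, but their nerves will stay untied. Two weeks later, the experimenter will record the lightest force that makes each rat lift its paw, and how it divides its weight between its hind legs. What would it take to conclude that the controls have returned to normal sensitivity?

Threshold marks where withdrawal begins, leaving the upper force-response curve unmeasured. In some young male Wistar shams at least, that upper part is raised on the operated side at two weeks, despite unremarkable thresholds and stance. Laboratories disagree, so measure it yourself.

Grade responses to above-threshold forces, giving a score S. Rats start at different levels, so take D = S(day 14) − S(baseline), keeping its sign. Retesting can shift scores too, so take E = mean D(sham) − mean D(naive).

Declare recovery on this measure only if ligated rats score high and E's upper confidence limit falls below a margin set from naive retest variability.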